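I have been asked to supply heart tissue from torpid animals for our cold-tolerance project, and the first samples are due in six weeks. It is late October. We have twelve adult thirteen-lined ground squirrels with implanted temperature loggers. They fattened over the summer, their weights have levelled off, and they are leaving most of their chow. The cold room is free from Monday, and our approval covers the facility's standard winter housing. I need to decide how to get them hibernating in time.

In a facultative hibernator such as the Syrian hamster, food supply strongly controls when torpor begins. Well-fed hamsters can sit in cold and short days for about three months before starting. With hamsters and this deadline, I would seek approval to give three weeks at 5 °C on eight hours of light, aim for 115–135 g, and then step daily food down to 10, 5 and finally 3 g. That brings onset to about one month.

My animals, though, are ground squirrels. They are obligate hibernators with an internal annual rhythm, and they winter on body fat. By late October, fat and losing their appetite, they are already prepared. There is no food-dependent delay for me to remove, and hamster rations are not established for them anyway.

I will therefore use our standard winter housing. On Monday I will weigh them, move them into the dark cold room with nesting material, and check them daily. I expect torpor within days to a few weeks, and I will confirm repeated bouts from the temperature records before collecting tissue.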